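Embryologists implant protein-soaked beads to learn how signals spread through tissue. Where the tissue has been stripped of heparan sulphate, the growth factor Fgf8 forms a strong gradient at one hour, yet almost none remains at four. The bead itself runs down, possibly through faster release or poorer protein stability.

Fly researchers meet something similar when they block fat export from the larval gut by disabling the protein dynamin. Droplets crowd the cells at six hours but are sparse after a day, perhaps because uptake fails too. In both fields, a latecomer would think that little had happened.

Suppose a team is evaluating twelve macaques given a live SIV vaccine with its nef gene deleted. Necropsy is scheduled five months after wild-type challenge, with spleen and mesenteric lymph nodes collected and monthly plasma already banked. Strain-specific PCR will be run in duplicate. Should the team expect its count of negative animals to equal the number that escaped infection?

This team is also a latecomer, asking about a beginning after opposing processes have had time to undo it. The challenge is its implanted bead, a limited infection its gradient or fat store, and immune control the reason the signal fades. It should expect that PCR negatives may outnumber the animals that truly escaped, though the analogy cannot say by how much.

Beads and larvae can simply be harvested sooner. For the macaques, help comes from a particular fact: only challenge virus makes complete Nef protein. The team should expose live lymph node cells to overlapping Nef peptides, omitting any fragment the vaccine retains, and measure T cell cytokines. It should also stain spleen for wild-type Nef, scoring blind against uninfected, vaccine-only and challenge-only tissue. Evidence for these markers is limited, so animals with reproducible traces alone should be labelled probable controlled or cleared infections, and listed apart from both viraemic and entirely negative animals.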